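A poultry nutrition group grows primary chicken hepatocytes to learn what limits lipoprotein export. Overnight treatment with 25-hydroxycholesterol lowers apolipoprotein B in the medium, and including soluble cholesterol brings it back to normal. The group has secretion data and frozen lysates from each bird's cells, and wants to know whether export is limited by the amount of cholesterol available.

Measure SREBP-2 target transcripts in the hepatocytes that received both sterols. The need follows from how a rescue can arise.

The oxysterol suppresses SREBP-2, lowering expression of enzymes that make both cholesterol and its precursors. Added cholesterol could replace the end product while those genes stay off. It could also switch the genes back on, despite textbook feedback. Either route could restore secretion, so secretion cannot separate them. The second occurs in human T cells, and needs checking in chicken liver cells.

For each bird, compare vehicle, oxysterol, cholesterol and both. Assay LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR. Since product roughly doubles each cycle, expression is 2^(−ΔCt), where ΔCt is target Ct minus reference Ct. Divide by that bird's vehicle value.

If transcripts remain low while secretion recovers, cholesterol probably bypasses the block. If they rebound, cholesterol supply, resumed synthesis and neutralised oxysterol all fit. Report then that cholesterol counteracted the treatment, keep precursors under consideration, and measure cellular cholesterol before calling it depleted.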